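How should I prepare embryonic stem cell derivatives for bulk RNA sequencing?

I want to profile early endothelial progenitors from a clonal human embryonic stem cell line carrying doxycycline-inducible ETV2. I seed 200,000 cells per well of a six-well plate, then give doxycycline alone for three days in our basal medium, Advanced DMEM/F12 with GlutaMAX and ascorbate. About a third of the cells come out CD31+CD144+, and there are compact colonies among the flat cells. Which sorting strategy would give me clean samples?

Best answer: Your "basal" medium contains insulin, which lowers purity when ETV2 alone drives conversion. Advanced DMEM/F12 and sparse seeding suit small-molecule mesoderm protocols, but here they leave a mixture, and those colonies are probably unconverted cells. Changing the medium and density may remove the need to sort.

Seed about 2 million single cells per Matrigel-coated well in mTeSR with 10 µM Y-27632. After 24 hours, check that they are nearly confluent. Rinse, then add plain DMEM/F12 with 1 µg/mL doxycycline, leaving out serum, growth factors, ITS and standard B-27. Replace it on each of the next two days, and harvest with Accutase at 72 hours.

Expect an even cobblestone layer that is roughly 95% double-positive or better. You will recover fewer cells than you seeded, so plate enough for both flow cytometry and RNA. Staying in mTeSR generally gives intermediate purity, even though it also contains insulin, so insulin is not the only influence.

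Experience across lines is limited. Check your clone at 1, 2 and 3 million cells per well in three independent runs before sequencing.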